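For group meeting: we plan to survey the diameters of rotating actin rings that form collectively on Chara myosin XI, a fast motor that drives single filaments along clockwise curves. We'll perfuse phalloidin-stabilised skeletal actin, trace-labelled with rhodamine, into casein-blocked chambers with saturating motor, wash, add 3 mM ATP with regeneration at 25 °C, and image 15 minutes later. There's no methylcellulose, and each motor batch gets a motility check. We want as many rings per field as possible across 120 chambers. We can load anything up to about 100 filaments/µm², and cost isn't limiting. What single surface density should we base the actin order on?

With cost no object, we are tempted to load the maximum, so we should work out what extra filaments actually do. A lone filament curves clockwise but wanders. A persistent ring needs collisions that align neighbours onto a shared track. Without methylcellulose to press them together, filaments often simply cross, so we probably need several per square micrometre before collective motion appears. That rules out a sparse loading.

At the other end, crowding changes how each filament can move. If we assume lengths of around three micrometres and a width of eight nanometres, 100 filaments/µm² amounts to more than two complete layers of actin. Ten gives about a quarter coverage. At quarter coverage, filaments meet constantly yet have room to gather into bands around empty centres. At the maximum, each is hemmed in by neighbours, and alignment is likely to overwhelm its gentle curvature, giving broad streams or an aligned sheet. We therefore expect ring numbers to peak at an intermediate density. Shorter filaments would move that peak upwards, but even one-micrometre pieces would cover most of the surface at full loading.

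Could a crowded chamber also be running short of fuel or motors? This myosin consumes ATP quickly, but 3 mM with regeneration should last fifteen minutes. Saturating motor and the batch checks make poor propulsion unlikely at moderate coverage, although actin stacked above the first layer would have trouble reaching the heads. Neither consideration argues for loading more.

Visibility and timing do not move our choice either. Trace labelling keeps dense bands readable, phalloidin prevents disassembly after the wash, and such a fast motor carries filaments through many circuits before we image.

We will base the order on 10 filaments/µm², counted on the surface after washing. We are fairly sure this beats the maximum, though the optimum could lie two- or threefold away, so our first few chambers will compare 3, 10 and 30 before we fill the rest.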